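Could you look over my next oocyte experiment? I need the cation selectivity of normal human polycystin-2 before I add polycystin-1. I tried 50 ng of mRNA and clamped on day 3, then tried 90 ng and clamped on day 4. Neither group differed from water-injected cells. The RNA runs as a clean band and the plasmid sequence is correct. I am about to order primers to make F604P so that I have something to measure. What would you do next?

Flat traces like yours arise because wild-type current takes about a week to emerge, possibly through slow accumulation at the surface, although that is unproven. Keep 90 ng, inject extra oocytes, and clamp on day 7 in buffered 100 mM NaCl without added calcium. Only one laboratory's experience supports this schedule, so verify that the current exceeds same-age water controls and is suppressed by co-injecting dominant-negative D643K at 1:1. Hold off on F604P. Polycystin-1 can decrease its inward current while increasing wild-type current, which would mislead your follow-up.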